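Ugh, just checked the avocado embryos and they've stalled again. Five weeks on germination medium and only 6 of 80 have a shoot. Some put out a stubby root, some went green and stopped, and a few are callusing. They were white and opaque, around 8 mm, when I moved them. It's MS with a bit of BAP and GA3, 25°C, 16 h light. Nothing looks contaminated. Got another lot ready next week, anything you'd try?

I'd give the next lot more maturation before germinating them. Assuming these are somatic embryos, 6 of 80 is sadly quite normal for avocado. Many never form a sound shoot meristem, even when they're white, opaque and a good size.

Try about four weeks in the dark on hormone-free medium with 3% sucrose and 10 g/L agar, since restricting water tends to improve maturation. Then partially dry half of them for three to five days on sterile filter paper in a sealed dish, stopping before they shrivel. Send some straight onto your usual medium too, so you can see which step helps.

The next suspect is continuous hormone exposure, especially for those callusing. Keep BAP around 0.5 mg/L and GA3 at 1 mg/L, filter sterilising the GA3, and move any that start callusing to hormone-free medium. Your temperature and light are fine.

Before next week, slice ten stalled embryos lengthwise under a dissecting scope. A missing or brown apex points to faulty development, while an intact dome makes the germination medium worth adjusting. Keep the other green ones on fresh medium, because shoots can appear after two or three months.

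If you mainly need plants, rescue any shoot of a few millimetres by micrografting it onto a seedling germinated in vitro, which bypasses the poor roots.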